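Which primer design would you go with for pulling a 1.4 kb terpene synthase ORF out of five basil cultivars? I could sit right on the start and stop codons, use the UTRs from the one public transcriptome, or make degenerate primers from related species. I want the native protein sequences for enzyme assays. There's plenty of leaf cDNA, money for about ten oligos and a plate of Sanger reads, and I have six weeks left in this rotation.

I'd use the UTRs, because primers on the start and stop codons overwrite any cultivar differences at the ends. Order two non-overlapping forward and two reverse primers, roughly 20 to 100 bases outside the ORF, plus one start and stop pair as a fallback. Degenerate primers are only worthwhile if both approaches fail.

Try all four UTR combinations on young leaf cDNA with a proofreading polymerase, about 30 cycles and a 55 to 65 °C annealing gradient. Basil is often polyploid and paralogues may amplify together, but differing UTRs can let the primer decide which dominates. So for every cultivar, clone each forward primer's product separately with a common reverse, even if the first works well. Read six clones per product from the 5′ end, then finish representatives of each type. That leaves reads for gaps and final constructs, though rare forms may be missed. If the primers disagree, assay both forms, and check genomic DNA before calling either cultivar specific.

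Save four oligos for internal sequencing and expression cloning, aiming to subclone by week three. If it is a monoterpene synthase, omit the plastid transit peptide for E. coli expression. Those ORFs usually approach 1.8 kb, so check that yours is complete before ordering.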